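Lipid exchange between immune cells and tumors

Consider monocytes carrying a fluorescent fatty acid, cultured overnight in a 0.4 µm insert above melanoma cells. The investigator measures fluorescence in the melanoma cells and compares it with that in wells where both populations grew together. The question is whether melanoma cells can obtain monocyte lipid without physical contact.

Answering it also requires unfiltered conditioned medium, because the membrane may exclude large vesicles and budded droplets and so conceal transfer. Incubate washed, labeled monocytes without dye for a day. Remove all cells gently (300 × g, five minutes), keeping floating lipid. Put the fresh medium on melanoma cells beside matched inserts, and image after 6 and 24 hours.

Uptake beyond dye carryover shows that contact is dispensable, even when inserts are negative. Such disagreement hints at large carriers, a thinly supported explanation that should be checked by isolating and imaging them.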